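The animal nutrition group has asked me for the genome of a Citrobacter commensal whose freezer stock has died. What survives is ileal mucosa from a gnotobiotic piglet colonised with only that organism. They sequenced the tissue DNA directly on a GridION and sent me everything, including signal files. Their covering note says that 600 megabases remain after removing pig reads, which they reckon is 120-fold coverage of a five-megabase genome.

That coverage assumes everything left over is Citrobacter. I doubt it, because pig repeats can escape alignment, and an assembler may turn them into spurious plasmids and snarled contigs. Downsampling at random would just discard scarce bacterial reads along with them.

Citrobacter is close to E. coli, so it should mark its Dam sites with 6-methyladenine. Pigs have no Dam. I can find those sites on the reads themselves, which matters because I have no reference.

I'll redo basecalling with 6mA detection and carry the MM and ML tags through host removal. My score will be sites above 0.8 probability divided by sites either above 0.8 or below 0.2. I'll initially demand three counted sites and a score of 0.5 or more, using pig-aligned reads to check that almost no host passes. Passing bases divided by five million gives my usable depth, and those reads get assembled.

This approach has little testing beyond E. coli. I'll therefore look for the dam gene and compare my graph with graphs from all non-pig reads and a size-matched random draw.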